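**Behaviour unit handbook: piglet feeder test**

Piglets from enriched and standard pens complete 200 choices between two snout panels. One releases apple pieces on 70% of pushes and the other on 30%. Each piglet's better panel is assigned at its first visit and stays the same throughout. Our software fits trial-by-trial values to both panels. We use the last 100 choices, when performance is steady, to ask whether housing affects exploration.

1. Confirm the schedule in the log. Had payoffs reversed, lingering habit could produce lower-value choices that pass for exploration. Our assignments never change, so there is no outdated favourite and the usual score applies.
2. Mark each push on the panel with the lower pre-choice value, skipping ties. Pre-choice values reflect what the piglet knew when deciding.
3. Divide marked pushes by eligible trials, so that scores are comparable across animals.
4. Compare these exploration scores between housing conditions, allowing for pen, because penmates are not independent.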